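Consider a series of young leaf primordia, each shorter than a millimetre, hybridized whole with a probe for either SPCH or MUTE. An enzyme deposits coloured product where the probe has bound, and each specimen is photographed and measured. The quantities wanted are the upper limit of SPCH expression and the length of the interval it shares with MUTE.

The customary estimate is the edge of the colour, which wrongly assumes that every expressing cell must become visible.

Give each cell a position x = distance from base / primordium length. Let S be the highest SPCH position, and let MUTE span a to b. If SPCH starts at the base, overlap = max(0, min(S, b) − a).

Crowded basal cells produce obvious precipitate, whereas solitary distal cells can go undetected, probably through insufficient sensitivity. The maximum of a subset cannot exceed that of the whole set. Hence missed cells can only lower S and shrink the overlap, and averaging more specimens preserves the bias.

Recovering S therefore requires detecting single cells, even with one probe per specimen. Detect DIG with peroxidase-linked antibodies and fluorescent tyramide, keeping sense controls blank. Outline cells with 1% Calcofluor White in ClearSee for two days. Take full-length confocal stacks, and recalculate from epidermal cells containing clustered dots.

This argument gives only the error's direction. Its size is poorly established and may be negligible, so compare both detections in your species.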